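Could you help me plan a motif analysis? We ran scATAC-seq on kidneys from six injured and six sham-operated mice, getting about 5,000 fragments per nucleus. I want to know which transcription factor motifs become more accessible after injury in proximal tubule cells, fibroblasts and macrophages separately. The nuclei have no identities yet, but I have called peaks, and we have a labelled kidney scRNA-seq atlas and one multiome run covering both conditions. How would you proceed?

First, sum fragments over gene bodies plus 2 kb upstream, normalizing multiome and query identically, because mislabelled nuclei will contaminate every motif comparison. Run Seurat bridge integration from your atlas, building the multiome's ATAC reduction from these gene activity scores and projecting your nuclei into it. The bridge accepts peaks, but they can give more labelling errors, probably because their sparsity outweighs their enhancer information. Evidence is limited, so compare both inputs on held-out multiome cells annotated from RNA. Then return to peaks and test motifs within each type, treating mice as replicates.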